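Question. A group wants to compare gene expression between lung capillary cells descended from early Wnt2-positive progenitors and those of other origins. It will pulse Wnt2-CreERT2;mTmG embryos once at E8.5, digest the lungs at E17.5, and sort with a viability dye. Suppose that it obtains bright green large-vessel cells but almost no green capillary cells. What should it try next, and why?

Model answer. The design divides cells by a label and treats those without it as a different population. When labeling is incomplete, genuine members land among the negatives, and the population appears smaller or narrower than it is. Human neurons grafted into mice offer a comparison: some silence their fluorescent marker and are overlooked by anyone recording only from glowing cells.

Here the overlooked cells would descend from progenitors whose reporter never recombined. The group might abandon a real lineage, or sequence its members under the heading "other origins". Bright large-vessel cells show only that recombined cells are visible.

The group should compare reporters. With this driver and timing, R26R-EYFP is dimmer than mTmG but usually labels upwards of ten times as many cells, including capillary endothelium. Both occupy Rosa26, and the difference is unexplained. Crossing driver heterozygotes to EYFP/mTmG mice allows labeled fractions to be compared within each of several litters, alongside tamoxifen-free controls. The group should then sort on EYFP and confirm capillary identity with independent markers. Because EYFP also misses cells, the comparison must be described as labeled descendants versus cells of undetermined origin.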